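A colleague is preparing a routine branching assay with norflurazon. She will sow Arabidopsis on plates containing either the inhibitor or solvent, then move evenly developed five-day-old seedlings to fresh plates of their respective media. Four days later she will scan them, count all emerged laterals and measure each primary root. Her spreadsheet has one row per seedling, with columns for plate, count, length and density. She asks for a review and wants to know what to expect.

The point to check in any assay with a transfer is whether treatment begins at that transfer. When young Arabidopsis seedlings go from inhibitor-free medium onto fluridone, emerged laterals can rise on the older root and fall on the newer root. Totals then pool opposite responses, and the tips should be marked so that each zone can be scored.

Her treated seedlings are on norflurazon from germination, and the move only renews their medium. They have no pretreatment zone, so her whole-root design is right. She can proceed as follows.

1. Match the solvent concentration across treatments, and keep the plates under the same light and temperature.
2. Check that the groups germinate at about the same time, and apply the same selection rule and handling to both on day five.
3. On the scoring day, count every emerged lateral along each primary root, using one criterion for emergence throughout.
4. Trace the root from its junction with the hypocotyl to its tip, and divide that seedling's count by its length.
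5. Compare count, length and density between treatments, allowing for variation among plates.

At an effective dose in the light, she should expect bleached shoots, and the primary roots may be shorter. Norflurazon appears to raise overall density, but she should not rely on that direction at her dose with exposure from germination. Her solvent controls will settle it.

If density and count both rise, she has more emerged laterals. If density rises while the count holds steady or falls, she has more laterals per centimetre on a shorter root, but no more per plant. If both fall, branching is reduced by either measure. Her conclusions should refer to emerged laterals, since scans do not count primordia.

The assay should go ahead as written, with count and length reported beside density.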